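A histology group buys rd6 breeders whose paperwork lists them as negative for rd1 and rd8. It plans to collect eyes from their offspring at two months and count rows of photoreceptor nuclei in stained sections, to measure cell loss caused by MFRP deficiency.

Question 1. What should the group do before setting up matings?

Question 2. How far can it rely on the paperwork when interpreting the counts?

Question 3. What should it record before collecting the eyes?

Answer 1. Genotype every breeder for *Pde6b* rd10 by sequencing c.1678C>T in exon 13, and mate only noncarriers. Commercial rd6 mice can harbor this allele.

Answer 2. The paperwork leaves a gap, because an exon 7 test for rd1 misses rd10. Two carriers produce about one-quarter homozygotes, whose outer nuclear layer is essentially gone by six weeks. Their low counts would be wrongly blamed on MFRP deficiency.

Answer 3. It should record retinal OCT scans at four and six weeks. Severe thinning or detachment in some pups flags a possible mutation outside the panel.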